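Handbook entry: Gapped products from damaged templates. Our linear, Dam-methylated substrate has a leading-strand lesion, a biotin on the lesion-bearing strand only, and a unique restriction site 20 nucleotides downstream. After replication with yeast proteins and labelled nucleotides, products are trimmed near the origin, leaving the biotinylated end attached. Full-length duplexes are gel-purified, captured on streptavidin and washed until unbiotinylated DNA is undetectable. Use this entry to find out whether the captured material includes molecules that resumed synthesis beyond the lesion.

Sites staggered to about 85 nucleotides are needed when lagging-strand daughters are present, since these can survive a nearby cut. Here they lack biotin and have been washed away, so one site suffices.

1. Digest with DpnI and the nearby enzyme to cleave unreplicated and ungapped DNA. Farther cuts would needlessly sacrifice shorter gaps.
2. Release the DNA and run native then denaturing dimensions, because re-primed survivors should contain both stalled and restart strands.
3. Repeat without damage and without an essential origin-firing factor, because both strands should then disappear.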